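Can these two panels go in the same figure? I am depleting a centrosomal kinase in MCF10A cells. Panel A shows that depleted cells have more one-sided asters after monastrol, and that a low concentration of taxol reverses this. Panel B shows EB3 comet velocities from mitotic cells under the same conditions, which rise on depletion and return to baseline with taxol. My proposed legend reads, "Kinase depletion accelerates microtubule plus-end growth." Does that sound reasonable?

**Accepted answer**

The customary approach is to read taxol-sensitive, one-sided asters as faster growth. Its weakness is that depleting a protein that favours assembly can create that appearance too, so the images cannot establish direction by themselves.

That weakness does not affect you, because panel B measures plus-end speed directly in mitosis under matching conditions. Keep your legend and use both panels.

Lead with the velocities. Follow them with the proportion of monoasters that are one-sided in control and depleted cells, each with and without taxol. State your treatment, typically three hours of 70 µM monastrol with or without 2 nM taxol, and show the independent repeats. In the results, describe the asters as supporting the measured acceleration. You do not need cold regrowth or purified protein for that claim.

How reliably aster shape follows speed remains unsettled, with little evidence and differing reports between groups. You can verify it for your system from the data you already have, by confirming that both readouts move together in each repeat.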